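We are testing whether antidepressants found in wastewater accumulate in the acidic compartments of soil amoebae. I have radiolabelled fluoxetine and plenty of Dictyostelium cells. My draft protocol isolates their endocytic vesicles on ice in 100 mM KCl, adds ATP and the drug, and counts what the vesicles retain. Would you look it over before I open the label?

Swap the KCl for 210 mM sucrose with 20 mM HEPES, adjusted to pH 7.3 with Tris, and keep monovalent ions under about 25 mM from lysis onward. Saltier media can make these vesicles clump and lose the acidity that traps weak bases, so you would underestimate fluoxetine accumulation. ATP may not rescue them. Work quickly, hold sucrose constant, and use 2 µM nigericin to reveal uptake that is independent of the gradient. Findings vary between laboratories, so first check pH and aggregation across several salt concentrations at equal osmolarity.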